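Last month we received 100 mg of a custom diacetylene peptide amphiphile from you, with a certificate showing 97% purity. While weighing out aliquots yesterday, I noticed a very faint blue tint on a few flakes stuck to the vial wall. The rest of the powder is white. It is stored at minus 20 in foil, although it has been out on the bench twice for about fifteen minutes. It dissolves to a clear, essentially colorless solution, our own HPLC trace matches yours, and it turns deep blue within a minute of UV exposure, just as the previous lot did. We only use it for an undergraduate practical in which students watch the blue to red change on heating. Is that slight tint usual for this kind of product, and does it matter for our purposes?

Yes, a faint blue tint on a few flakes is usual for diacetylene amphiphiles, and it will not affect your practical. A little light or warmth can polymerize a trace of the solid, especially where it lies thinly on the glass, and the polymer is so intensely colored that even a tiny amount shows. Your colorless solution, matching HPLC trace and normal UV response all indicate that the material is in good condition.

Carry on using it, with a few habits to keep it that way:

- Keep the aliquots tightly capped and wrapped in foil at minus 20, ideally with desiccant.
- Let each vial reach room temperature before opening, so that moisture does not condense on the powder. Fifteen minutes on the bench in foil is fine.
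- Weigh away from sunlight, and make solutions on the day or the day before, storing them in the dark.

You can leave the tinted flakes on the wall. If blue specks ever appear in a solution, a brief spin before UV exposure will remove them. A replacement would only be worth discussing if the bulk powder became distinctly blue or purple and dissolved poorly or responded weakly to UV.

For the class, keep one unheated blue sample beside the heated ones, since it makes the first shift toward purple much easier to spot.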